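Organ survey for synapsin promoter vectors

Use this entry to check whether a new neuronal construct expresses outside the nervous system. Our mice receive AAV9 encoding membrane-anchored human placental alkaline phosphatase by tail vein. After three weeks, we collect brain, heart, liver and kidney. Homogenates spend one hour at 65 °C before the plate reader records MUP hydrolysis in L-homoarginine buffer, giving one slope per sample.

It is customary to count all surviving activity as reporter, but endogenous kidney activity can persist and mimic leakage.

1. Include organs from several vehicle mice, because buffer blanks miss tissue background.
2. Calculate treated minus vehicle activity per milligram of protein, with a confidence interval, because noisy background can hide weak expression.
3. Stain reserved tissue or measure reporter mRNA, because hydrolysis alone cannot identify the enzyme.
4. Accept renal expression only when both checks are positive. Otherwise, a high value is probably background, and without controls it remains unresolved.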